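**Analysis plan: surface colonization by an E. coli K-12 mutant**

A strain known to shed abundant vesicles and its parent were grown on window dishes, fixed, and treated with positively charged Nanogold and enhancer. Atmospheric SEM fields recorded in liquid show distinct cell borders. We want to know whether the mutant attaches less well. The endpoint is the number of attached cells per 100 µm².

A quick vesicle tally from these fields could come out too low, because gold alone shows released vesicles poorly. Such a tally would require counterstaining with osmium, thiocarbohydrazide, osmium, uranyl acetate and lead. Our endpoint, however, counts whole cells, which enhanced gold outlines well, so the existing images will be used without further staining.

A scorer unaware of strain identity will count cells in randomly chosen fields, divide by the area in µm² and multiply by 100. Strains will be compared using the means of independent cultures.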